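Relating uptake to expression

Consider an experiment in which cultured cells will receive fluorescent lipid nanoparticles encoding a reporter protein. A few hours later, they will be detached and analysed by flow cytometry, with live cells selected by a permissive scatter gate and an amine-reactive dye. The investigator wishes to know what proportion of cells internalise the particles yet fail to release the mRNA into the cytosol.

Such cells must first be distinguished from damaged ones. MC3-treated HeLa harvests contain membrane-compromised cells with low forward scatter, near-normal uptake and scarcely any early reporter. Propidium iodide with Annexin V detects them all, but eFluor 450 detects only about half. I suspect that the stains differ in ease of entry, and other cells and dyes might share the problem. Compare both stains on split, unfixed samples, and back-gate particle-positive, reporter-negative "live" events onto scatter. Report any damaged population by itself, and exclude it from the estimate of failed release.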